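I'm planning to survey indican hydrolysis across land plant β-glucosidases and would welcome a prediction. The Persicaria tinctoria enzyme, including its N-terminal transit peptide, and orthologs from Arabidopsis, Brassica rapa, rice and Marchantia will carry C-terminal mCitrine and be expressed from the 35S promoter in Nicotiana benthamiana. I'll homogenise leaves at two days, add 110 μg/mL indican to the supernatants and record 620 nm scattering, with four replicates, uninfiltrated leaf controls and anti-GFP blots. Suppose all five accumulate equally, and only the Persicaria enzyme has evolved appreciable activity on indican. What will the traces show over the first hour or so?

The Persicaria traces should climb clearly above background, probably within minutes to tens of minutes, and those samples should turn blue. The Arabidopsis, Brassica, rice and Marchantia traces should stay nearly flat, close to the uninfiltrated controls.

Hydrolysis releases indoxyl, which oxidises in air and dimerises to insoluble indigo, so you may see a short lag before particles form. Your indican is about 0.37 mM, enough for at most roughly 50 μg/mL indigo, which is readily detectable at 620 nm. The rise should slow as substrate runs down, with the timing depending on extract strength. The transit peptide sends the enzyme to chloroplasts, but homogenisation releases it into the supernatant.

Could mCitrine hide the activity? It would have to nearly abolish folding or block the active site. These enzymes bind substrate in a pocket within a compact barrel, away from the C-terminus, so that is unlikely, and a modest change in rate would leave the contrast intact. With equal accumulation on the blots, the single rising set of traces will reflect the Persicaria enzyme's activity on indican.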